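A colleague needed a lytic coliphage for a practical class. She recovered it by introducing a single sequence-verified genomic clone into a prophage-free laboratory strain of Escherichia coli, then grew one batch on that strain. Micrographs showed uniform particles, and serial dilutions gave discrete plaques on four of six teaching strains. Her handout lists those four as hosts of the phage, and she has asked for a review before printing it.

Print the handout with the four hosts as written. Attribution becomes doubtful when a stock comes from a natural sample, because two similar-looking phages can stay together through plaque picking and density banding. Such a stock needs de novo assembly, followed by genome-specific PCR if several genomes appear. Hers began as one verified clone in a host without prophages, so neither source could supply a second phage. Discrete plaques at dilution also show that it multiplies on those strains. She has no need for mixture tests.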